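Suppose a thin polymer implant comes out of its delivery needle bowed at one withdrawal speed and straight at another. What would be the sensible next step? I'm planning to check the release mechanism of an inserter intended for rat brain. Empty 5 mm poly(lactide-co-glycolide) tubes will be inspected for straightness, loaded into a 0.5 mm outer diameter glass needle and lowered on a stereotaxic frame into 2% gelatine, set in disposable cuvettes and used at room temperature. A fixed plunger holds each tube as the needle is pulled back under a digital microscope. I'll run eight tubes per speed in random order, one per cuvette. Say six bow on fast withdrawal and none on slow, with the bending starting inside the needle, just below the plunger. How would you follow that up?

The microscope reports the tube's outline, so the first question is whether anything besides deformation could produce a bow. Curved glass refracts, and a straight tube lying off-centre can look distorted. However, that distortion should be the same at both speeds and disappear after release. A tube that was straight beforehand and remains bowed outside the needle has really bent.

The location points to the cause. As the needle rises, it drags the tube upwards against the fixed plunger. Compression accumulates along the enclosed length and peaks just below the plunger, where the bending begins. Faster withdrawal increases viscous drag in any liquid film, which could take the load past the buckling threshold. If uneven gel resistance were responsible instead, bending should start at or beyond the needle mouth.

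Gelatine could still contribute by entering the bore and gripping the tube. A 2% gel is soft at room temperature and sensitive to warming, but random order makes drift an unlikely explanation for six of eight against none of eight. Gel in the bore would affect where the drag comes from, while leaving the compression explanation intact.

The sensible reading is therefore speed-dependent drag buckling the tube against the plunger, and the next step is to adopt slow, controlled withdrawal and establish its margin. Test a few intermediate speeds, keeping wetting and time in the needle constant, and choose a speed well below the first that causes bowing. Repeat fast and slow releases into saline: persistent bowing implicates the needle, tube and plunger, whereas its disappearance implicates the gel. If the margin is narrow, check plunger squareness, bore finish and clearance. Finally, confirm straightness and tip position with hydrated tubes, loaded as for surgery, near 37 °C, where the polymer may soften. Use dilute agarose for that check, because the gelatine would melt.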